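It is easy to conclude that a peptide barely rescues a shortened receptor in a cell fusion assay. Yet the usual schedule suits the intact receptor. Given a long preincubation with peptide at its own temperature, the shortened one performs far better, probably because it assembles slowly.

Unfamiliar RNA polymerases can be dismissed just as unfairly. The customary screening buffer is mildly alkaline, to suit the T7 enzyme, while some candidates peak sharply in mild acid. Each assay was tuned to its reference.

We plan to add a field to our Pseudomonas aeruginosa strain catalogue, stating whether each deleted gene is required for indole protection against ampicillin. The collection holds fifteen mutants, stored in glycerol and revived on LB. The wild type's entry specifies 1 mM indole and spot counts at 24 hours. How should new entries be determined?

Applying a reference's recipe to its variants makes a displaced optimum look like lost function. Here the mutants are the unfamiliar enzymes and 1 mM is the customary buffer, so the catalogue would risk listing too many genes as required.

Mutations can shift the protective indole dose either way, and the direction has to be measured. Titrate both compounds for every entry.

1. Find an ampicillin dose that sharply reduces that strain's growth without indole.
2. Cross it and an antibiotic-free control with 0, 0.1, 0.25, 0.5 and 1 mM indole, enclosing each concentration separately.
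3. If protection is absent, add 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses.
4. Enter "not strictly required" for reproducible protection at any dose. Reserve "required within the tested range" for flat curves that complementation repairs.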